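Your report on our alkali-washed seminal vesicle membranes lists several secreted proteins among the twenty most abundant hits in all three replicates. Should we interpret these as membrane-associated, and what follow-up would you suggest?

I would treat them as carryover until shown otherwise. Seminal vesicle secretions are so concentrated that a tiny surviving fraction can rank in the top twenty, and contamination of this kind reproduces well across replicates.

The likeliest source is aggregated protein that pellets with the membranes. The major secretory proteins readily form insoluble material through disulfide bonds and, particularly in rodents, transglutaminase crosslinking. Next comes content trapped in vesicles that never opened fully. True association is less likely, although a retained signal anchor, lipid anchor or tight binding partner could explain an individual hit.

Start with the existing data. Check the candidates for predicted transmembrane segments beyond the signal peptide and for GPI anchors, then look at soluble ER proteins such as PDI and BiP. If those also remain abundant, extraction was probably incomplete. If they are depleted, aggregation is the better bet.

The most informative experiment is flotation. Adjust the washed membranes to about 1.6 M sucrose, overlay with 1.3 M and 0.25 M, and spin overnight at around 100,000 g in a swinging bucket rotor at 4 °C. Analyse every fraction, including the pellet, by blotting or mass spectrometry. Membranes and calnexin should rise to the upper interface, while free aggregates stay below.

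For anything that floats, use proteinase K with and without Triton X-100. Protection that disappears with detergent places the protein inside vesicles, and release by about 0.05% saponin suggests it is soluble content. If PDI still floats, try saponin at pH 7.4 with EDTA, NaCl, DTT and a little Tween 20 to disperse the contents too. That buffer suits casein-filled organelles and may not suit yours, so check that PDI leaves and calnexin stays. Candidates that remain deserve Triton X-114 partitioning and tissue immunostaining before you call them membrane-associated.

For the next preparation, remove the coagulating glands if you use rodents, then slit the vesicles and rinse out the secretion before homogenising. Wash twice in plenty of fresh 0.1 M sodium carbonate for 30 minutes on ice. Keep some secretion and unwashed membranes for comparison, because enrichment over those tells you much more than abundance rank.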